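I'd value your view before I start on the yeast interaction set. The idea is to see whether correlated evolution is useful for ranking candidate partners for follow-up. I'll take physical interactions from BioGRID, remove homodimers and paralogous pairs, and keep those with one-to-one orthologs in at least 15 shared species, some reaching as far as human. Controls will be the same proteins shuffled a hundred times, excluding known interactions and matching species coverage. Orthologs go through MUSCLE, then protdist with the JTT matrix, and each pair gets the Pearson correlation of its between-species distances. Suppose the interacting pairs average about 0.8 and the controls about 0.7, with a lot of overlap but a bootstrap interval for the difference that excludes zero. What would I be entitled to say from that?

Let's start with why even shuffled pairs score 0.7. Every protein follows roughly the same species tree, so yeast-to-human distances are long and distances between close yeasts are short, whatever the protein does. Could that also produce our extra 0.1? It could if interacting pairs had deeper species sets, since a few long distances can dominate a Pearson correlation. But we reuse the same proteins and match coverage, so provided that matching reflects which species are present, little imbalance should remain.

Next we ask what the excess means. Partners often share function, expression and selective pressures, so their rates can rise and fall together without any compensatory changes at an interface. That could explain much of the gap. It limits a mechanistic claim, but a score can predict interaction without revealing its cause.

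Then we put in rough numbers for ranking. If one candidate in a hundred is a true partner, and a cutoff retains 40% of partners and 20% of the rest, our hit rate rises to about 2%. These figures are only illustrative, but they show how overlap can leave real enrichment with mostly false positives.

So we can say that, among these conserved yeast proteins, known interactors have modestly more similar evolutionary distance patterns than matched shuffled pairs, and the score carries some ranking information. We have not shown direct coadaptation or reliable identification of individual partners. We can use it as one input for follow-up, judging its practical value by enrichment among the top-ranked candidates.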